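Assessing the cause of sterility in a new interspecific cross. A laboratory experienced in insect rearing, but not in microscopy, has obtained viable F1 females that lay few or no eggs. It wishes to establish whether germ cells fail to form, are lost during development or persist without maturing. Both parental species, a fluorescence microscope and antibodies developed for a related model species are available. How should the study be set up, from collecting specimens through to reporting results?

Start by comparing adult ovaries using DAPI and anti-Vasa, then work backward through development. Rear both parents and the F1s together under identical conditions, and dissect about 20 fed, mated females of each in saline.

Fix for 20 minutes in 4% formaldehyde, permeabilize with 0.3% Triton, block, and stain overnight at 4°C. Validate the antibody on both parents first, including a control without primary. It must stain the earliest germ cells in each, since a hybrid might express only one parent's Vasa at that stage. If it fails, use DAPI morphology or vasa in situ hybridization.

Germ cells without mature eggs indicate arrest. Confirm apparently empty ovaries by morphology or a second germ cell marker. Empty ovaries call for staining embryos and juveniles, where absence from the outset indicates failed formation and declining numbers indicate loss.

Score coded slides at fixed exposures, ideally after an afternoon's training with a microscopist. Report counts per female or embryo, stages, sample sizes, antibody and cross direction, with parental images and scale bars.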